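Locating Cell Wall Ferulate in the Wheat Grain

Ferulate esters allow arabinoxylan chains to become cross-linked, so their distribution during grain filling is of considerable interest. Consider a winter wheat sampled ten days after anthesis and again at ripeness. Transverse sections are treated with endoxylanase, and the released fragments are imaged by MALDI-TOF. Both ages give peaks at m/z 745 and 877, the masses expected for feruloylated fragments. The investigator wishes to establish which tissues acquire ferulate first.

These images cannot yet answer the question. Immature wheat arabinoxylan is rich in acetyl groups, and its fragments at m/z 743 and 875 have M+2 isotopes that swamp the faint feruloylated peaks. Fresh sections must be digested with xylanase plus an acetylxylan esterase verified to spare ferulate, preferably at both ages. Alkali is unsuitable because it also releases ferulate. The esterase dose is increased until 743 and 875 disappear, and the signals persisting at 745 and 877 are then mapped. Omitting this treatment exaggerates early feruloylation and can reverse the apparent developmental trend.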